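How can something decline while its measurement does not? HIV particle release is often judged from the viral protein Gag in culture fluid. A drug that keeps Gag off membranes can nearly abolish particles yet raise the reading, probably because loose Gag escapes and the antibody detects that too.

Free cysteine poses a similar problem. Analysts protect it with a capping reagent, which also draws cysteine out of a reversible complex with pyruvate. The free pool can therefore shrink unseen. Both assays report several pools under the name of one.

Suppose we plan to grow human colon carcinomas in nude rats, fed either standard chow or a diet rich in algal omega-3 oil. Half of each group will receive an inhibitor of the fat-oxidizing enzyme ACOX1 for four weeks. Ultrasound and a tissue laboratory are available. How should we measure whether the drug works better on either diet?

The readiest measure, tumor volume, is also a sum, and a sum conceals the loss of one part whenever others take its place. Living cancer cells correspond to the particles or the free cysteine, while fluid, necrosis and supporting stroma correspond to the unwanted pools. Volume could overstate surviving cancer and make the better combination look useless. Unlike the capping reagent, however, ultrasound releases nothing. The extra material is already there, so we must tell the components apart.

In fish-oil-fed mice, ACOX1 inhibition can deplete cancer cells without measurable shrinkage, apparently through such replacement. In rats given algal oil this is only a suspicion, which comparing size with histology should settle. Make viable cancer burden the primary endpoint. Weigh each tumor, bisect and drain it, and reweigh it. Scan complete sections from at least three evenly spaced levels, scoring intact cells outside necrosis that stain for the carcinoma marker pan-keratin. Multiply their share of tissue area by drained weight, compare drug with vehicle within each diet, and test the interaction on log burden.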